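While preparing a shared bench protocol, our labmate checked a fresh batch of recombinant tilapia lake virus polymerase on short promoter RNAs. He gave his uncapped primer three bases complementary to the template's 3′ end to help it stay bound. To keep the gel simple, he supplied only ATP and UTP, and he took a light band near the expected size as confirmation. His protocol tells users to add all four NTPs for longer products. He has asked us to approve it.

We cannot approve it yet, because his check omitted CTP, the nucleotide most likely to eliminate that band. This enzyme positions template base 2 for the incoming nucleotide and holds base 3 aside, so the third match hinders seating. CTP pairs with base 2 and probably outcompetes such a primer, without yielding detectable RNA of its own. He should remove the primer's last base and run both versions with ATP and UTP, then with CTP too, then with all four. The protocol should specify the version that survives, which we expect to have two matches.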